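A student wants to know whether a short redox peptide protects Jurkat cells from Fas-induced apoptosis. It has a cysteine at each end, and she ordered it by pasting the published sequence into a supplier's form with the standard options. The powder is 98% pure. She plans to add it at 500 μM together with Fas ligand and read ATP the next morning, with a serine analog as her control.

**What should she check first, and what should she expect?**

She should compare the termini on her certificate with the published methods. Papers often print a capped peptide (Ac- and -NH2) as its bare sequence, whereas suppliers default to free ends (H- and -OH). Hers is probably uncapped, so she should expect little rescue and viability well below untreated cells with peptide alone. She should reorder both peptides acetylated and amidated.

**Would high purity or a harmless serine analog show that her peptide is safe?**

Neither would. The uncapped peptide itself can cause damage, possibly because a free amine beside a thiol promotes peroxide formation, and the analog has no thiols. Evidence for this toxicity is thin, and its threshold is unknown.

**How should she run the experiment?**

She should reduce the capped peptide with dithiothreitol, match carryover in controls, and titrate it alone from 10 to 600 μM under her assay conditions. Viability is 100 × (treated − blank)/(untreated − blank). At doses leaving roughly 90% or more, she can test protection, measuring both ATP and membrane integrity.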